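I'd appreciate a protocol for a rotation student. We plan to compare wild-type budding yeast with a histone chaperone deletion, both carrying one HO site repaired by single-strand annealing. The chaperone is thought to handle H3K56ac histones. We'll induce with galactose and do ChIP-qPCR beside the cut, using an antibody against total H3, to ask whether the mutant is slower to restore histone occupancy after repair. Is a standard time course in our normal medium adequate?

Yes, it is. The complication at this kind of break arises when the readout is H3K56ac. Sirtuin deacetylation keeps that mark from building up, so detecting its arrival takes paired cultures with and without nicotinamide. Your readout is total H3, which counts the histone whether or not K56 is acetylated. It tracks reassembly and reveals defective mutants with no inhibitor.

Have the student proceed as follows.

1. Grow both strains to a similar density in the same noninducing medium. Take a precut sample from each, since each strain needs its own baseline.

2. Add galactose and collect samples through cutting, repair and a recovery period afterward. At each time, fix cells for ChIP and save some for genomic DNA.

3. Measure cutting and formation of the annealing product in both strains. Poor cutting would reduce the apparent histone loss, and slow repair could delay histone return without any defect in assembly.

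4. Shear the chromatin consistently, reserve an input aliquot, and immunoprecipitate total H3.

5. Run qPCR on IP and input near the break, for example 0.6 kb away, and at an uncut locus such as SMC2. Use the matching input at every time, because resection changes how much template is present.

6. Calculate H3 IP/input at the break, divide by H3 IP/input at the uncut locus, and express the result relative to that strain's precut value.

7. Repeat with independent cultures, and plot H3 alongside repair for each strain.

Wild-type H3 should drop and then recover as repair is completed. If the mutant cuts and repairs comparably but its H3 stays low or returns later, you have a reassembly defect. If repair also lags, compare H3 recovery against repair progress before attributing the delay to assembly. Go ahead in your normal medium, and score the mutant on the loss and recovery of H3.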